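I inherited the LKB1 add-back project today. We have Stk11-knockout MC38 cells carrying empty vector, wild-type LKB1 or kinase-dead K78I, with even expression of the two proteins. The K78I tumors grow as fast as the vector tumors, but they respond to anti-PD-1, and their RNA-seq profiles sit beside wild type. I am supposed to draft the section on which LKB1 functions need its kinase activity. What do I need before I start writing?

I am tempted to credit scaffolding, but K78I reportedly keeps about 10% activity. That could restore transcription and drug response while falling short for growth control, so those fast tumors don't prove inactivity. I need inactive D194A at matched expression, with phospho-SIK checked against vector. I expect knockout-like transcription, though the evidence on anti-PD-1 response is less direct, so I will test both. Rescue by K78I but not D194A would suggest that little activity suffices, while rescue by both would support kinase independence. Meanwhile, my draft will call K78I hypomorphic.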